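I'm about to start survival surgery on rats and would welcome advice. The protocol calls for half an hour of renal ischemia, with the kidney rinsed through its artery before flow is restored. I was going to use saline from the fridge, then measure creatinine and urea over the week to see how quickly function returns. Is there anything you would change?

I would change the fluid to histidine-tryptophan-ketoglutarate (HTK) solution at 4 °C, which is less injurious than saline. With ischemia this short, a cold saline rinse leaves kidneys more damaged, and for longer, than a clamp alone, so your recovery curve could mislead you. Opening and repairing the vessels may account for some of that. Labs get differing results, so check yours by including rats with the same vessel work and ischemia time but no rinse. Go ahead with cold HTK, and judge recovery against those animals.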